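Dear colleague,

The chemical cocktail that helps turn skin fibroblasts into dopamine neurons lowers the yield of those neurons from glial progenitors, possibly because glia are already closer to a neuronal state. Judged in that medium alone, glia would seem poor starting material. A shared recipe can hide a good candidate, which brings me to your proposal.

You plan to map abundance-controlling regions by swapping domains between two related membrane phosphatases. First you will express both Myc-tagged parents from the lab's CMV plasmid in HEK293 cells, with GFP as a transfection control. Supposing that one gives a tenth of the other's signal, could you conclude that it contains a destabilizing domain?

You too would be judging unlike candidates under one recipe, which penalizes whichever it suits less. Read plasmid for medium, and coding sequence for cell type. You could spend months hunting for instability in a perfectly stable protein, and GFP would give no warning.

So you couldn't conclude that yet. A vector can restrict one sequence far more than its relative, though how often and why remain unsettled. Before building chimeras, put both parents into a second vector with a different 5′ untranslated region, keeping their tags and Kozak sequences. Blot all four together and compare the parents' ratio between vectors. Start swapping domains only if the gap survives.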